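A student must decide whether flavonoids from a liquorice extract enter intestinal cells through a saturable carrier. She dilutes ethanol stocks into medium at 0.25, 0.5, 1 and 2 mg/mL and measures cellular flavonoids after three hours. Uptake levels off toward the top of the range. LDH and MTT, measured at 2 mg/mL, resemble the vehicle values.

1. Does the plateau establish a carrier?

No. Precipitation could limit exposure at high doses, while unnoticed membrane damage distorts uptake at lower ones, even with healthy MTT.

2. What should she measure first?

She should measure LDH across twofold dilutions from 2 to about 0.03 mg/mL at constant ethanol, and check cell-free mixtures for absorbance lost on centrifugation. Evidence for such reversals is limited, so her extract needs testing.

3. Which points can she fit?

She can fit soluble, tested doses below the first where vehicle-corrected leakage exceeds 10% of vehicle-corrected full lysis.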